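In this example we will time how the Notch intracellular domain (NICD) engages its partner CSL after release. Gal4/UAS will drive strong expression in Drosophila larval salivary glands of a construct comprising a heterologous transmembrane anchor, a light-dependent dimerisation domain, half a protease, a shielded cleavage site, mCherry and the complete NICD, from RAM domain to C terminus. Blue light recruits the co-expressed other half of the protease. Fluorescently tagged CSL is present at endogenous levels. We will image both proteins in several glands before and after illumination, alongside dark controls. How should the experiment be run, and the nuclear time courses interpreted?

My first question is whether the dark state is really a resting state. The anchor keeps NICD out of the nucleus, but nothing described covers its RAM domain, whose ΦWΦP motif binds CSL tightly without needing cleavage. CSL is made in the cytoplasm and can shuttle, so it can meet the tethered construct. To matter, exposed RAM sites must rival CSL in abundance, and strong Gal4 expression against endogenous CSL should comfortably exceed that.

I therefore expect CSL to be depleted from nuclei and held on mCherry-positive membranes before illumination. Light would then release preformed complexes, and both proteins would rise in the nucleus together. That could look like rapid engagement while actually reporting cleavage and import. Dark controls carry the same sequestration, although they will reveal leaky cleavage.

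I would first compare CSL distribution in dark glands with glands lacking the construct and glands expressing a ΦWΦP mutant, which should restore nuclear CSL. Then I would cage that motif with a light-releasable LOV domain, reduce expression, and confirm that CSL stays nuclear in darkness. Only then would I time engagement, using CSL recruitment to a tagged E(spl) locus or changes in its mobility. With the present construct, I cannot read nuclear accumulation as binding kinetics.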